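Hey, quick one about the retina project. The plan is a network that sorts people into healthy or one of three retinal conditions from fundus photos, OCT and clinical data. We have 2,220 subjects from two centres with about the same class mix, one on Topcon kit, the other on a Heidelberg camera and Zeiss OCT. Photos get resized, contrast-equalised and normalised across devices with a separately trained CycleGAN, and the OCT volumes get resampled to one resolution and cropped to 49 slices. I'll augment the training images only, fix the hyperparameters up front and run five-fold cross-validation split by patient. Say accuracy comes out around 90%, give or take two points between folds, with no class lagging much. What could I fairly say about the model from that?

You could fairly say that it classifies the four groups with about 90% accuracy in unseen patients from these two centres, consistently across folds and classes. That is a sound internal validation.

Splitting by patient keeps anyone's eyes from appearing on both sides, augmentation never touches the held-out images, and fixing the hyperparameters means you haven't tuned to the folds. I did wonder whether the network could be scoring by recognising the instrument. For that to inflate accuracy, though, the instrument would have to predict the diagnosis, and your centres have about the same class mix. Even if some device signature survives the normalisation, knowing that a scan came from the Topcon tells it next to nothing about the class. Performance on other equipment is a separate claim, which this design doesn't test.

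I'd write, "In patient-level five-fold cross-validation of 2,220 subjects from two centres using different imaging systems, accuracy was approximately 90%." Give the two points as the spread between folds, and add the sensitivity and specificity for each class.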